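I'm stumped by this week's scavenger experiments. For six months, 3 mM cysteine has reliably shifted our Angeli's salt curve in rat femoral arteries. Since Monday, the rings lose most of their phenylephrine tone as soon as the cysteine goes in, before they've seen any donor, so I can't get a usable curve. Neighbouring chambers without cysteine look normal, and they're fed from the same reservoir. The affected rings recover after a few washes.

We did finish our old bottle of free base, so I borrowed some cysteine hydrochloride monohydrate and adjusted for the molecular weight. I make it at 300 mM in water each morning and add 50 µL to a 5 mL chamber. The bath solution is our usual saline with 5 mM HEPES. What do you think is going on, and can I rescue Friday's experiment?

The hydrochloride is almost certainly acidifying your bath, and Friday should be fine. It carries one equivalent of HCl, so you're adding 3 mM acid, while 5 mM HEPES at pH 7.4 has only about 2.5 mM base available to absorb it. The resulting fall in pH would reversibly relax the rings. To confirm, add 50 µL of stock to 5 mL of warm bath solution and measure the pH. I'd expect well below 7.

The simplest fix is more free base, but neutralised hydrochloride works too. Dissolve 527 mg of the monohydrate in 5 mL of water, add 3 mL of 1 M NaOH, adjust dropwise to pH 7.4 and make up to 10 mL for 300 mM. Neutral cysteine oxidises faster, so keep it capped on ice, remake it every couple of hours and discard it if cloudy. It also adds about 3 mM NaCl to the bath, which you can match in the controls.

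Before Friday, check that a spare ring holds its tone and gives your usual Angeli's salt shift. If tone still falls with the bath at pH 7.4, suspect the borrowed bottle and try another lot. For a small remaining dip, titrate phenylephrine to match the control tone before adding donor.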